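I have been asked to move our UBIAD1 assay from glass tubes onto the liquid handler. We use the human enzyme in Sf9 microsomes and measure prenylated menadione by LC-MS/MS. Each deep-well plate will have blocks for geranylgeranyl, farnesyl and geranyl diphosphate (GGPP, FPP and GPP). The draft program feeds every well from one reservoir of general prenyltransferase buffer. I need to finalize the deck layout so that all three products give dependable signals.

That reservoir needs attention first, because a general prenyltransferase buffer probably contains millimolar magnesium. With these microsomes and about 100 nM donor, added Mg²⁺ lowers MK-4 production from GGPP, which is greatest without a supplement. Yet it raises MK-3 from FPP and MK-2 from GPP up to 30 mM. The robot could give me tight replicates that all lean toward the shorter donors. MgCl₂ needs its own dispensing step.

1. I will fill the reservoir with 100 mM Tris-HCl, pH 8.5, containing 1 mM fresh DTT and no added divalent metal. Without DTT, I cannot expect detectable activity.
2. Each 1 mL reaction will receive 100 nM deuterated menadione and 100 nM of a single donor.
3. Within every donor block, replicate wells will get 0, 0.1, 1, 10 or 30 mM MgCl₂. I will reserve wells for mock-infected microsomes and DTT-free buffer, both of which should give little product.
4. The robot will start reactions with 5 µg microsomal protein. After three hours at 37 °C, it will add ethanol and then internal standard, ready for hexane extraction and LC-MS/MS.
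5. For the GGPP block, I will compute the fraction lost as 1 − (rate with MgCl₂ / rate without), looking closely at 0.1 and 1 mM. Opposite trends in the FPP block would argue against general enzyme damage.
6. The final program will dispense magnesium only where it helped. For donor comparisons, I will keep both a shared-buffer set and a set at individual optima, with magnesium recorded in the export file.

Not every lab sees the same behavior, and purified, desalted enzyme at much higher GGPP can be stimulated by magnesium. I will therefore let our own plate decide, check pH before locking the program, and repeat both checks if the preparation or donor level changes substantially.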